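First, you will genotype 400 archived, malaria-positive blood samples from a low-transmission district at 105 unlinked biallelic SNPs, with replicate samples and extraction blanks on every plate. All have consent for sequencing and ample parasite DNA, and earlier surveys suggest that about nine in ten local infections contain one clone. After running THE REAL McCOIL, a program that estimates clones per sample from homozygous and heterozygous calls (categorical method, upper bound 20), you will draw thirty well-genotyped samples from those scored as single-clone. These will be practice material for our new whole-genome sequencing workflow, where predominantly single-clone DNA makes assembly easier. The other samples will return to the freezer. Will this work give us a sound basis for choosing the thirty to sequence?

Roughly 360 of the 400 samples should contain one clone, so finding thirty is undemanding. Even a random draw would give about 27 suitable samples, and genotyping only has to improve on that.

My first concern is that a single-clone score can hide a second clone. A minor clone at a few percent may produce no heterozygous calls, but that sample would still be predominantly single-clone DNA, which is what the assembly needs. Its rare reads would mostly be outvoted in the consensus. The troublesome mixtures are the balanced ones, and those are the easiest to detect with ample DNA.

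Related parasites could be harder to separate in a low-transmission district, where diversity may be limited. If minor allele frequencies were around 0.2, two unrelated clones would differ at about 32 percent of sites, or 34 of the 105. Siblings sharing half their genomes would still differ at about 17. Nearly identical clones might slip through, but they would also present few conflicting sequences to the assembler.

Errors could run the other way, with stray heterozygous calls making single infections look mixed. Replicates and blanks should reveal substantial miscalling or contamination, and wrongly excluding even a tenth of the single infections would leave over 300 candidates. Those excluded simply go back into the freezer.

Then there is the model itself, which estimates allele frequencies and clone numbers together. With mostly single infections, the frequencies are well anchored by direct calls. The upper bound of 20 is far above what I would expect here, and confusing three clones with four would not alter the selection. Since nobody is estimating prevalence from the chosen samples, favouring clean, well-genotyped ones introduces no bias that matters, and an occasional mixture would cost only one awkward practice assembly.

Yes, I am confident that this gives a sound basis for choosing the thirty. Go ahead with the genotyping and selection as planned.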